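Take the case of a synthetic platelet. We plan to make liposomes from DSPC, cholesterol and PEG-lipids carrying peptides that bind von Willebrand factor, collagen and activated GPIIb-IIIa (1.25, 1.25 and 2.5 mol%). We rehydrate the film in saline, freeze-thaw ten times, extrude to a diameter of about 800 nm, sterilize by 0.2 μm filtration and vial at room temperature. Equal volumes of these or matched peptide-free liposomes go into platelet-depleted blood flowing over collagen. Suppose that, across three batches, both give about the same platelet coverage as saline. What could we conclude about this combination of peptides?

We could conclude nothing about the peptides, because we probably removed most of the liposomes before testing them. Our particles are about 800 nm across, four times the filter's nominal pore size. Could they squeeze through and merely emerge smaller? Fluid membranes can do so under pressure, but DSPC and cholesterol form stiff bilayers at room temperature, so we should expect most to lodge in the filter and clog it. Since we dosed by volume, both preparations would be little more than saline, in all three batches. We should measure lipid content and particle size before and after filtration, then prepare the liposomes aseptically from sterile components and repeat the comparison at matched lipid doses.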